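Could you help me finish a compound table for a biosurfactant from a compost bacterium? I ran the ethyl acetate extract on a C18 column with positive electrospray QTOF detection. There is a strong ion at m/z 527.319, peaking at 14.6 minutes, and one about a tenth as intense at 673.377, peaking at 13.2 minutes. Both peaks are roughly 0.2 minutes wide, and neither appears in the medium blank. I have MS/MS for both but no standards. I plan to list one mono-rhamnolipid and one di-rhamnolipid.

Go ahead and list both. A weak di-rhamnolipid ion is suspect when it shares its apex and peak shape with the matching mono-rhamnolipid, because electrospray can apparently attach released rhamnose to intact molecules. Your heavier ion, however, has its own peak 1.4 minutes earlier, before the mono-rhamnolipid reaches the source. That is also the expected order for a genuine pair on C18.

You can finish the table in the usual way.

1. Check your mass errors against the calculated sodium adducts, which are 527.3191 for Rha-C10-C10 and 673.3770 for Rha-Rha-C10-C10.
2. Assign the chains from the MS/MS spectrum taken at each apex. A loss of 170.131 Da indicates a terminal saturated C10 unit, and the remaining chain follows by difference.
3. Integrate each compound at its own retention time. Describe the areas as relative signals, since the two may ionize differently.
4. Enter two congeners, labeling both putative because you have neither standards nor NMR.

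The low intensity of the earlier peak is no reason to leave it out.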